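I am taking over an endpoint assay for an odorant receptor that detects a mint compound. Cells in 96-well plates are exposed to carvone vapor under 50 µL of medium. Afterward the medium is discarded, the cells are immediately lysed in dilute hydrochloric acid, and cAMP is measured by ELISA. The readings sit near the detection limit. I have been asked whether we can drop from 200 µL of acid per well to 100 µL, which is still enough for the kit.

Cutting liquid volume backfires in vapor assays when living cells have to respond from beneath a thin layer of medium. The volume I would be cutting is added after exposure, though, and it stops the cells from responding any further. Their time with the carvone is unchanged, so simple dilution arithmetic is the right guide. Half as much acid should roughly double the cAMP concentration. I will lyse all wells in 100 µL, prepare standards in the same acid, and multiply concentration by lysate volume to report cAMP per well.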